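Nerves in a mouse's tongue can lose some of a protein whose gene was meant to be deleted in astrocytes. The deletion is driven by Aldh1l1, a well-known astrocyte marker that the tongue's Schwann cells also express. A marker's specificity extends only as far as the tissues and conditions in which someone has looked.

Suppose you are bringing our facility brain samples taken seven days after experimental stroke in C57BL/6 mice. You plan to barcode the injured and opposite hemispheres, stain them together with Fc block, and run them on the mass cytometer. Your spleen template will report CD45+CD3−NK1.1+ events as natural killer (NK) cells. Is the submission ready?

Your template, like that driver, is leaving the tissue where it was proven. Injured brain is full of activated microglia and macrophages, which could be as easily overlooked as the Schwann cells. If they carry NK1.1, you will overestimate infiltration on the injured side.

Such cells can be NK1.1-positive in the spinal cord of symptomatic SOD1-G93A mice, probably through real expression, which Fc block cannot remove. Laboratories report mixed results, and stroke needs its own test. Before submitting the cohort, please send a pilot with CX3CR1, F4/80, NKp46 and CD49b added. Display your usual population on CD45 versus CX3CR1, and inspect F4/80 even among CD45-high events. Report as NK cells only the nonmyeloid events that also carry NKp46 and CD49b.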